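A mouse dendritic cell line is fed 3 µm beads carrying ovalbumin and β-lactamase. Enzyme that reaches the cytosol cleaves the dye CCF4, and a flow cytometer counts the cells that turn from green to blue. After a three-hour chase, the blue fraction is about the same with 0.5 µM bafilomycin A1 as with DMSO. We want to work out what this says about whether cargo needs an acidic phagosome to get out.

Measure phagosome acidification directly and neutralise it a second way before claiming pH independence. The reason lies in how a blue cell arises.

First, pumping, leakage and buffering set the pH. Pumps spared by bafilomycin can still lower it, even at 0.5 µM. So follow matched, ovalbumin-coated pHrodo beads throughout the chase, including untreated cells, since some dendritic cells barely acidify. Exclude external beads by antibody staining on ice, and immediately analyse the cells live and chilled.

Each signal is a starting value, S₀, plus an acid-driven rise. Subtracting S₀ isolates that rise, giving:

Residual response = (drug signal − S₀)/(vehicle signal − S₀).

This is not a pH, which requires calibration with ionophores in known buffers.

Next, pH may trigger escape. If a mild drop suffices, partial inhibition leaves escape intact, just as pH independence would. To separate these cases, run vehicle, bafilomycin and ammonium chloride together. Use the lowest base concentration that flattens the pHrodo signal, keep it present throughout, and confirm that the CCF4 readout still works.

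Finally, escaped enzyme becomes a yes-or-no score, so halving delivery may shift the blue fraction by only a few points. Titrate enzyme on the beads at constant total protein, comparing one-bead cells, to learn what loss you could detect.

The conclusions follow. Escape surviving both treatments, with neutralisation verified, makes acidification dispensable within that sensitivity. Escape surviving partial neutralisation but blocked by base makes strong acidification unnecessary, though mild acidity may matter. A block by both supports a requirement. Base alone cannot prove one, because it also swells compartments and alters trafficking. Your present data support at most "strong acidification is not required".

Evidence that the drugs disagree is thin, varies between laboratories and sets no pH threshold, so check your own cells. If calibration shows that bafilomycin fully neutralises their phagosomes throughout, the concern disappears.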